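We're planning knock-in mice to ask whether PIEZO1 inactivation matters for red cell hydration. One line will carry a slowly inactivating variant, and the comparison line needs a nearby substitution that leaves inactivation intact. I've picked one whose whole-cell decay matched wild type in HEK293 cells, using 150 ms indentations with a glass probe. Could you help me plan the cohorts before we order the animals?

Your comparison allele has only been tested under a stationary probe. Cells relax during that hold, and channels probably deactivate as the load falls, so a seriously defective variant can produce a normal time constant. You could end up breeding two impaired lines and concluding that inactivation is irrelevant.

Qualify the allele first by cell-attached pressure clamp, alongside wild type and your slow variant. Use a high-potassium bath, −60 mV and 500 ms suction steps in 5 mmHg increments to −80 mmHg, with full recovery between them. Average peak divided by final current at three near-saturating pressures. Expect roughly 5 for normal channels and nearer 2 for impaired ones.

Since patches adapt too, compare a rested −60 mmHg response with one immediately following 500 ms at −20 mmHg. Wild type should lose about half its peak.

Order the mice only if your candidate matches wild type on both measures, then plan cohorts with wild-type littermates. The masking varies between labs, so poke your slow variant as well to see how much your setup understates it.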